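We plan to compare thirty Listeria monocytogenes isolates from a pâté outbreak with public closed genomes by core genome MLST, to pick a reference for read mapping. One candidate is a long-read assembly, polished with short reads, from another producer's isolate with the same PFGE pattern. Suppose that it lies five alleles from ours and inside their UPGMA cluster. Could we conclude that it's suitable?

Best answer: You would be accepting a possible outsider on distance alone. When a lineage reaches several producers, an unconnected isolate can be closer to some outbreak members than they are to each other, and cutoffs or UPGMA can sweep it in. Claiming that it shared their source would take a rooted neighbor-joining tree, whole-genome confirmation and traceback.

That misplacement may well occur here, but you are only choosing a mapping reference. It needs to be accurate, complete and similar enough for your reads to align well. A closed genome five core alleles away serves that purpose whether it branches just inside the outbreak clade or just outside, so redrawing the tree wouldn't change your decision. Yes, it would be suitable. Take it as your reference and start mapping.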